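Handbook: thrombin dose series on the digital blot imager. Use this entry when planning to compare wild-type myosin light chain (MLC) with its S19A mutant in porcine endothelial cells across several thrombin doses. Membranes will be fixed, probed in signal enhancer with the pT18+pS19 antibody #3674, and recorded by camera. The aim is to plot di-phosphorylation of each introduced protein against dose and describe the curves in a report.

1. Establish what each band contains before plotting it. On these blots, #3674 binds S19A bearing just the T18 phosphate, so the imager can record a convincing "di-phosphorylation" curve from singly phosphorylated protein.
2. Add stimulated vector and T18A/S19A samples. The first locates endogenous MLC, which can appear in every lane. The second tests whether the mutant signal needs T18.
3. Run the samples on Phos-tag as well as ordinary gels. Only Phos-tag resolves zero, one and two phosphates, in ascending order.
4. Soak the Phos-tag gels in transfer buffer with EDTA, then without, to remove manganese before transfer. Probe matching membranes with #3674 and for total MLC, which reveals the whole ladder.
5. Match the wording to the evidence. If the S19A signal occupies the one-phosphate rung and disappears in the double mutant, "S19A was phosphorylated at T18 alone" is safe. "The antibody ignores S19" goes too far, because recognition may rest chiefly on pT18 or may be enabled by the alanine.
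6. With that confirmed, label the mutant curve "pT18 only" and reserve "di-phosphorylated" for the two-phosphate rung.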